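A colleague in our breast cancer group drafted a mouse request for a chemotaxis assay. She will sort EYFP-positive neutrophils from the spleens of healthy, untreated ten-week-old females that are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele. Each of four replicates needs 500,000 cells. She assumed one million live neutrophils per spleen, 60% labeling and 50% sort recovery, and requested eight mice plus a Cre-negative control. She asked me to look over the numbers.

Her request is sound. The assumption worth a moment's thought is the labeled fraction, because it depends on where the cells are collected.

Standard blood and spleen rates can mislead when the cells come from inside a tumor. In a mammary tumor, this reporter may mark only about a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, even with homozygous Cre and good labeling in the lung. Reports on that shortfall are mixed, so anyone sorting from tumors should measure it in their own model.

Her cells come from the spleens of healthy mice. That is the setting described by the usual 60–80% figure, and she has taken its cautious end. She can proceed in the ordinary way.

1. Calculate yield per mouse as live target cells × labeled fraction × sort recovery. Here, 1,000,000 × 0.6 × 0.5 gives 300,000 cells.
2. Divide the requirement by that yield and round up. Since 500,000 ÷ 300,000 is about 1.7, each replicate takes two mice.
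3. Multiply by the number of replicates. Four independent pools of two spleens take eight mice.
4. On the day, gate live single cells, then CD11b+ Ly6G+ neutrophils. Surface markers are needed because Lyz2-Cre also labels other myeloid cells.
5. Set the EYFP boundary with the Cre-negative spleen and collect the positive cells. Record the positive percentage and recovered count, as for any sort, to confirm the planning figures.

Budgeting with a tumor value of 0.2 would raise the request to twenty mice with no justification. I told her to submit it as written.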